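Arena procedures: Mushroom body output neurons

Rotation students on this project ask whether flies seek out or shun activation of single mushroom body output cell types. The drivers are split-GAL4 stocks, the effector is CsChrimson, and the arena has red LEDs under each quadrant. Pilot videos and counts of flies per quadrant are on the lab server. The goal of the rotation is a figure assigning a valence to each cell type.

Measure every line against empty split-GAL4 flies carrying the same effector. They can consistently favor red light, so comparing with zero adds their entire preference to your estimate, however many groups you run.

1. **Cross the empty driver to your CsChrimson stock.** Use both enhancerless hemidrivers, ideally at your lines' insertion sites. This choice matters most, because empty conventional GAL4 flies may be indifferent to light that attracts the split control.
2. **Match rearing, retinal and illumination, and alternate genotypes within sessions.** Otherwise handling differences can pass for neuronal effects. Retinal-free siblings are only a supplement.
3. **Allow 30 seconds each for acclimation, light, rest and light in the opposite quadrants.** The swap removes positional bias, although attraction to light survives it.
4. **Calculate the preference index, PI = (lit − dark) / total flies.** Average the final five seconds of both light periods into one value, since the group is the independent unit.
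5. **Calculate ΔPI = mean line PI − mean control PI.** This removes the baseline. Its standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation s and group count n. Correct for the number of lines tested.
6. **Assign valence from ΔPI.** Reliably positive means relative approach, and reliably negative means relative avoidance, even with a raw PI of zero. Call a line neutral only if the confidence interval fits inside a margin set beforehand, because noise can hide effects.
7. **Overlay the time courses and compare controls across days.** This exposes drift. Support for control attraction is narrow and its cause is unknown, so your own baseline decides. If it sits tightly at zero, subtraction changes little.
8. **Verify the calls.** Retest hits with other drivers, preferably on another rig, and image brain and nerve cord, because stray expression can drive behavior. For nulls, run a known effective driver to confirm stimulation.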